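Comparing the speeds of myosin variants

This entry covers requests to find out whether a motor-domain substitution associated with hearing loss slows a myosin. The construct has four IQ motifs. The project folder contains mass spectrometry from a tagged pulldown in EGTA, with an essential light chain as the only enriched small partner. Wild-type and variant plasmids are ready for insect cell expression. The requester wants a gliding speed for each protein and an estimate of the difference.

Establish what fills the neck before comparing speeds. Washing favors slowly dissociating chains, so calmodulin could occupy most of the working motor's sites and still be missing from this list. Unequal occupancy between preparations could then pass for an effect of the substitution.

1. Repeat the pulldown in 1 mM EGTA and in 1 mM calcium, each against an IQ-deleted control. Calcium may retain calmodulin that EGTA washes lose. Keep hits from either buffer, and test calmodulin regardless.

2. Coexpress each heavy chain with the essential chain and calmodulin. Add free calmodulin during purification to replace losses.

3. Titrate the chains into gliding assays separately and together, covering about 0–10 µM calmodulin. This step matters most. Fit v = v0 + (vmax − v0)C/(EC50 + C), where C is added concentration, v0 is unsupplemented speed, vmax is the plateau, and EC50 gives half the gain. Rescue suggests vacancies. If calmodulin helps and extra essential chain reduces that benefit, competition is likely, so provide the essential chain by coexpression only.

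4. Coexpress each motif, fused to a soluble carrier, with each candidate. Stoichiometric copurification locates a tight site. Failure is inconclusive because isolated motifs may bind poorly.

5. Pellet the motor with actin to remove free chains, and measure their ratio against purified standards of each. Obtain the total from the gently crosslinked complex's mass by size exclusion with multiangle light scattering. Similar chain masses make both measurements necessary, and albumin calibration of the heavy chain can mislead.

6. Confirm that recruitment in cells requires the IQ motifs, since a nonnative set of chains can also give full speed.

7. Compare wild type and variant in EGTA with calmodulin saturating for both. Leave calcium out, since it can slow myosins or strip calmodulin. Omit the supplement if both motors are fully occupied and unaffected by add-back.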